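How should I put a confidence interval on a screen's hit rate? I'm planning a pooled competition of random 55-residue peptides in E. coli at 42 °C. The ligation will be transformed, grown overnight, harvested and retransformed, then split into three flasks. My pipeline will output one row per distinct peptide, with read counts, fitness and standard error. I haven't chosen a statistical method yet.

Best answer: Before choosing a formula, ask what makes a row. Yours are defined by being non-identical, after several rounds of replication. Wherever replication introduces small changes, one independent event can spread over many rows, and any interval that trusts the row count will be overconfident.

Your independent events are the random inserts originally made. Mutation during outgrowth, or uneven library construction, can supply close relatives that have plenty of reads in all three flasks. A single family can fill a fifth of the table. If it thrives at 42 °C you'll overestimate the hit rate, and if it suffers you'll underestimate it. Bootstrapping rows would carry the same mistake.

Build the interval on families. Start with pairwise Hamming distances, including the constant flanks, or edit distances if there are indels. On a histogram, unrelated pairs should sit near 0.94 times the random length, about 52 for you, with relatives far to the left. Try single-linkage clustering at a series of cutoffs and take one from the stretch where membership stops changing.

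Within each cluster, retain the row with the highest weight, 1/SE², regardless of how fit it is. If k of these representatives rise significantly out of n families, report k/n with a binomial interval, such as Wilson's, on those counts. Give the sequence total alongside n, and state that the rate applies to detectable families.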